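When your control does part of the treatment's job, you will underestimate the treatment. Take an anti-infective given to mice in DMSO and polyethylene glycol. Those solvents can curb bacteria and inflammation by themselves. The solvent-only animals are already less ill, and the drug seems to add little.

Or take fly neurons silenced with tetanus toxin. The control flies express an inactive version, which can itself weaken attraction to pheromones, possibly through indirect toxicity. Measured from there, the deficit looks too small. The mechanisms differ, but both baselines have moved towards the treated group.

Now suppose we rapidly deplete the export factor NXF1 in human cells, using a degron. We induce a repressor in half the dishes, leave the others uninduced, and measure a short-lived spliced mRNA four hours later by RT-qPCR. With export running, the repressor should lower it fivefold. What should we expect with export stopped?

I'd suspect less than fivefold. Our solvent, so to speak, is NXF1 depletion, which every dish receives. In budding yeast, disabling its counterpart Mex67 can let the nuclear exosome degrade trapped mRNA, leaving a repressor little to remove. We might wrongly decide that repression requires export. But even the yeast results are mixed, and human cells need their own test.

We can swap a solvent, whereas we need this block, so we tackle the decay. In yeast, that means mex67-5 rrp6Δ. Here, try depleting the Rrp6 counterpart, EXOSC10, remembering that another nuclease may dominate. Follow uninduced cells with and without each depletion. If I'm right, the block should lower the transcript and co-depletion should raise it. Then compare repression after old mRNA has cleared, while that control still holds ample spliced RNA.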